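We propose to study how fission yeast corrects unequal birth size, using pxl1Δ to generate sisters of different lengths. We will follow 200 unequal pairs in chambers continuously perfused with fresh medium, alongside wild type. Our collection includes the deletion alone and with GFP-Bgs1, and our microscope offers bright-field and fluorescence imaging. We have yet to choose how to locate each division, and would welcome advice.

Reviewers will ask about starvation during long movies, but continuous perfusion answers that.

My concern is that one available marker sits on the machinery whose failure you intend to exploit. Adding material to a protein can alter its performance, and the consequences may surface only when something else is compromised. In budding yeast that depend on one enfeebled kinase, an uninduced degradation tag on that kinase is lethal, probably because it takes away the remaining margin of activity.

Your compromised component is the ring lacking Pxl1, and the altered protein would be the septum synthase Bgs1. This particular interaction is known to run the other way. GFP-Bgs1 partly suppresses ring sliding and septation defects in pxl1Δ, perhaps because the enzyme is more stable or active, although that is unproven. You would get fewer unequal sisters than expected, and would understate how much symmetry depends on Pxl1.

Use the deletion with untagged Bgs1, and locate septa by bright-field imaging. Confirm in a Calcofluor-stained sample that roughly 30% lie more than a tenth of cell length off center, and budget at least 700 divisions for 200 such pairs, allowing extra for cells that fail to separate. If you need a fluorescent marker, try Ags1-GFP, and first compare its offset distribution with that of the unmarked mutant.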